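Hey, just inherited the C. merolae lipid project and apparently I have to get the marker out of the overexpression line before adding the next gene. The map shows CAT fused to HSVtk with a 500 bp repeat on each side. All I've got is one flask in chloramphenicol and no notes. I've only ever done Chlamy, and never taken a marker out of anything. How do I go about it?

The repeats occasionally recombine and drop the marker, and 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine) then kills cells that still carry HSVtk. First, split off a backup in chloramphenicol, freeze some, and check that your overexpression gene lies outside the repeats.

Wash some cells and grow them drug-free for a week in MA2 (pH 2.5, 40 °C, light). Then dilute into 5-FdU, trying 0, 5, 10 and 20 µg/mL alongside wild type. The dose needs confirming in C. merolae, so pick one that kills most of your line in about a week but spares wild type. Keep the dead-looking culture and allow about three weeks for outgrowth, then clone by limiting dilution or on starch spots on gellan plates, as Chlamy-style agar plating won't work.

Screen about a dozen clones by PCR from outside the repeats and within the cassette, since HSVtk mutants survive too. Keep and freeze two that give only the shorter flanking band, are chloramphenicol sensitive and still overexpress your gene.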